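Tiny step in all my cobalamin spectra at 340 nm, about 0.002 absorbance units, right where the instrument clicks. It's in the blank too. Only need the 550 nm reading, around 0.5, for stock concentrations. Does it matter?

No, it doesn't matter. The click is almost certainly the instrument switching between its deuterium and tungsten lamps, often with a filter change at the same point. A small step there is normal, and seeing it in the blank confirms that it isn't coming from your cobalamin.

Your 550 nm reading is taken on the tungsten lamp, well away from the changeover, so there is nothing to correct. Even if the whole 0.002 carried over, it would be only 0.4% of your reading, which is less than typical dilution error. Just zero on your buffer in the same cuvette and read as usual.

For the concentration, what matters more is using the extinction coefficient for your form of cobalamin. Cyanocobalamin is about 8,700 per molar per centimetre at 550 nm, so 0.5 in a 1 cm cell corresponds to roughly 57 µM before allowing for dilution. The aquo, methyl and adenosyl forms peak nearer 525 nm and need their own values. Keep the methyl and adenosyl stocks in foil, since room light converts them to aquocobalamin.

If you ever want a smooth spectrum for a figure, let the lamps warm up for 20 to 30 minutes and record a fresh baseline. Many instruments also let you move the changeover a little to keep it clear of a band you care about.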